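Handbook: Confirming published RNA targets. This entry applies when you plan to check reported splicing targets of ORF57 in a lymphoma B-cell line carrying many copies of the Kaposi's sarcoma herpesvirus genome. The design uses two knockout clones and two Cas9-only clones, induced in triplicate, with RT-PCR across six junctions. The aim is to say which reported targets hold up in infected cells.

Every ORF57-positive sample in this design is a selected clone. In BCBL-1, Cas9-only clones make much less ORF57 than parental cells while still supporting lytic replication, so a working control can be a low one.

1. Induce parental cells alongside the clones. This matters most, as they define normal expression.
2. Blot ORF57 against serially diluted parental lysate, with an induction marker. A band alone cannot show a shortfall.
3. Score all six junctions in every culture as 100 × inclusion/(inclusion + exclusion). Fractions separate splicing from abundance, and each target needs its own answer.
4. Keep clear differences. Even low controls reveal real changes of about twofold.
5. For an essential negative with a low control, where only parental cells differ from the knockouts, try graded ORF57 restoration up to parental levels. Splicing that tracks dose calls for a control near that level.
6. Where controls match parental expression or all cultures splice alike, try acute depletion in parental cells. Blots cannot detect compensation.

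Challenge a published target under your conditions only when control expression is parental, known targets respond and depletion also leaves it unchanged.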